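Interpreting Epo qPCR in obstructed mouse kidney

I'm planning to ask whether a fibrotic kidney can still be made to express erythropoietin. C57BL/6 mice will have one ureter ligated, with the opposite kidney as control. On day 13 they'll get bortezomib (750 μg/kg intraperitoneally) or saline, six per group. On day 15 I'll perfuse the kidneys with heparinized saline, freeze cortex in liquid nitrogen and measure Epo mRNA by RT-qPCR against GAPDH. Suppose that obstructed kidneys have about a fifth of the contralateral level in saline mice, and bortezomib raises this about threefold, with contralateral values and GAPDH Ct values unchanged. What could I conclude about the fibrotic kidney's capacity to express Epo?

If this experiment gave a wrong answer despite clean controls, the likeliest hidden step would be the assumption that the treated kidney is still fibrotic at harvest. Bortezomib can oppose fibrogenic signalling, and neither GAPDH nor the contralateral kidney reports on matrix. To change the conclusion, however, one dose would have to remove much of thirteen days of scarring within 48 hours, with the ureter still tied. Deposited collagen turns over far too slowly for that to be likely. Myofibroblast gene expression could shift within two days, but that would be a way of restoring Epo within fibrotic tissue, which is what the experiment is looking for.

A second possibility is that the rise reflects something other than a local response, such as a falling reference transcript or systemic anaemia or hypoxia in treated animals. A normalisation artefact would need GAPDH to shift by about 1.6 cycles, whereas its Ct is unchanged. A systemic oxygen deficit should also induce Epo in the highly responsive contralateral kidney, which is unchanged too. Even then, a rise in the obstructed kidney would still show that it can express the gene.

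The straightforward reading therefore holds. The fibrotic kidney retains a capacity to express Epo mRNA that can be increased pharmacologically, here from about 20% to about 60% of the contralateral level, so its suppression is at least partly reversible. That figure is relative to a resting kidney and does not measure maximal capacity, since anaemia can induce Epo far more strongly. The result also leaves open which cells respond, whether HIF stabilisation or reduced inflammatory signalling is responsible, and whether more hormone is secreted. Collagen staining of spare tissue would document the persisting fibrosis, but is unlikely to alter the conclusion.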